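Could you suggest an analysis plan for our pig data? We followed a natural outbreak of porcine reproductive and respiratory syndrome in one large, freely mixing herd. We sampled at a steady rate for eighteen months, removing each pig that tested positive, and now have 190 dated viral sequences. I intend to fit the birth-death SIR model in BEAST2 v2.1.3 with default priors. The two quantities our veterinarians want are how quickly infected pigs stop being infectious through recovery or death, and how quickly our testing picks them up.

Your plan suits your question. This setup becomes a concern when the goal is total population size or the per-pair transmission rate. It can overshoot the first about fivefold and undershoot the second about tenfold, which calls for a cross-check by approximate Bayesian computation with a tree-shape kernel. Your veterinarians want the removal and sampling rates, and BEAST2 is the more accurate choice for those. Go ahead as follows.

1. Align the sequences, keep one per pig, and verify the collection dates against the farm records. Use one time unit throughout.
2. Build a quick maximum-likelihood tree and plot root-to-tip distance against date. Divergence should increase with time, since the dates must calibrate your rates.
3. Load the alignment with tip dates, choose suitable substitution and clock models, and select the birth-death SIR tree prior. Free mixing, steady sampling and removal of positive pigs all fit its assumptions. It also treats branching times as transmission times, which you should state.
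4. Run at least two chains from different seeds. Discard burn-in, check that they agree, and aim for effective sample sizes above 200 before summarizing.
5. Extract the two rates. If your log gives a total rate of becoming noninfectious, δ, and a sampling proportion, s, calculate the sampling rate as sδ and the rate of recovery or death as (1 − s)δ for each posterior draw.
6. Report the median and 95% credible interval for each rate.
7. Simulate a few alignments with your sample size, time span and known rates, then check that the same analysis recovers them. The evidence on this model's accuracy is narrow and other groups' experience is mixed, so its performance on data like yours is worth confirming.

You do not need a second inference method for these two rates.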